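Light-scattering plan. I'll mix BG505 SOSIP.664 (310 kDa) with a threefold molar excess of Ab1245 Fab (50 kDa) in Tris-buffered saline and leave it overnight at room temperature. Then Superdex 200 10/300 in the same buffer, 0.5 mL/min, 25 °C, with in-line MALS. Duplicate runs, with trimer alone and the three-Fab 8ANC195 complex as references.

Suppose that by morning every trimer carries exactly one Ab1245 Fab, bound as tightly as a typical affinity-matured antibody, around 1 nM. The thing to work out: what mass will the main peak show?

If I got the wrong mass while both references looked fine, where would I look? Probably at Fab loss on the column, since stable 8ANC195 binding says nothing about Ab1245. At 1 nM, with a typical on-rate of roughly 10^5 to 10^6 per molar per second, the off-rate is about 10^-4 to 10^-3 per second. That gives a half-life between two hours and twelve minutes, against roughly twenty minutes to elution, so some Fabs will let go.

But letting go isn't the same as being lost. With an ordinary MALS load, I estimate the trimer peak at around 0.3 to 1 µM, hundreds of times the dissociation constant. Only about 3 to 6% of the complex need dissociate to sustain equilibrium, and as vacant sites accumulate, released Fab rebinds in seconds to minutes, competing well with its separation from the band. Continued stripping might cost a tenth or so of the Fab, around 5 kDa. To make me round down to zero Fabs it would have to remove over half, which is unlikely without a very dilute injection or much weaker binding.

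Could the glycans mislead me? They lower the refractive index increment, so a protein-only value would bias the mass, but my trimer reference would expose that, and the three-Fab complex at about 460 kDa checks the increment per Fab.

I expect the main peak at about 360 kDa, perhaps a few kilodaltons less. That is roughly 50 kDa above trimer alone and correctly reads as one Fab per trimer, with excess Fab eluting separately later.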